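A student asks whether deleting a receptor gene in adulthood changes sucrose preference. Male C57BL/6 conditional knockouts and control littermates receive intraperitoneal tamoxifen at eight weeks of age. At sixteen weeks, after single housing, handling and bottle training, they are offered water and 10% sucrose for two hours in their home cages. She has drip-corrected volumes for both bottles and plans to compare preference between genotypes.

**When can injections distort this test?**

An unfamiliar injection just before a session can increase water drinking, lowering preference with little change in sucrose intake. Such designs need daily vehicle injections until water intake normalizes.

**Does that apply here?**

No. Tamoxifen was given eight weeks earlier, and no injection accompanies the session, so injection habituation is unnecessary.

**How should she proceed?**

She should calculate 100 × sucrose / (sucrose + water) for each mouse and compare genotypes as planned, reporting the difference, its confidence interval and both volumes.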